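Thylakoids are the membrane sacs inside a chloroplast. In isolated leaf cells kept dark, a protein bound for them can cross the chloroplast's outer boundary and go no further than the fluid. Illumination allows delivery, probably by supplying a proton gradient. Remember the principle: a correctly built component still depends on transport to do its job.

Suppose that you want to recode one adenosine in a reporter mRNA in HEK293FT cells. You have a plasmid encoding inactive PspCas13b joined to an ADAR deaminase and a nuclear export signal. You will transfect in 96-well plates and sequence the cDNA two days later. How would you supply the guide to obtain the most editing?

This editor too needs a part moved from where it is made, and it will seem inefficient if that part lags behind.

| Role | Leaf cell | Editing experiment |
|---|---|---|
| Cargo | Membrane protein | Guide RNA |
| Destination | Thylakoid | Cytoplasm |
| Holding place | Chloroplast fluid | Nucleus |
| False verdict | The protein is soluble | The site edits poorly |
| Remedy | Change the lighting | Change the cassette |

The customary U6 promoter leaves most guide in the nucleus, and exporting the protein does not cure this. Use a modified U1 cassette, which yields capped, exported guides and can give roughly three times the reporter editing.

Join about 400 bp of human U1 promoter to an initial adenosine, a 30-nucleotide spacer and the direct repeat. Drop the whole snRNA body, including stem-loop 4 and the Sm site that triggers re-import. Add the ten or so native downstream nucleotides, then the 3′ box in place of a terminator.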